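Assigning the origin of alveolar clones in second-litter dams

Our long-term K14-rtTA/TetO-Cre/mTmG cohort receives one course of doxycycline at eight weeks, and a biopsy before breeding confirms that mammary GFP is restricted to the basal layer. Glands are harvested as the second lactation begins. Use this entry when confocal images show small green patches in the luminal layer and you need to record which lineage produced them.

Most people first compare the harvest with the biopsy and assign any new luminal label to basal ancestors. That assumes recombination ended with the doxycycline, yet this driver can leak in luminal cells during pregnancy.

1. Enter the patches provisionally as probable leak, because it could account for all of them.
2. Take never-induced females of the full genotype to the start of their second lactation. This is the decisive control. Virgins and first-litter dams have had fewer pregnancies in which to acquire permanent label.
3. Measure patch frequency per amount of epithelium, patch size and the green share of luminal cells in every dam. The leak is poorly characterized, and no standard rate exists.
4. Deduct the never-induced average from the traced average, using dams as replicates. Without an excess, assign no basal origin.
5. Test an excess by labeling luminal cells almost completely in another cohort and scoring ducts and alveoli separately after breeding. Basal input should dilute that label, although expansion of luminal cells that escaped labeling must also be excluded.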